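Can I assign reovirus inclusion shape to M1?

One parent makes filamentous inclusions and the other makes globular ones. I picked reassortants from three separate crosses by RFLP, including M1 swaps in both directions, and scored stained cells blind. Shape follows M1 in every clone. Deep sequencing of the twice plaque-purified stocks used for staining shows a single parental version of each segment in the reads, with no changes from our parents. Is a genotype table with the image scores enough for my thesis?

Yes, present the table and conclude that M1 determines the difference in inclusion shape between these parents. Give each clone a row showing its cross, the origin of all ten segments and the proportion of cells with each shape. Put the parents at the top and show representative images of the two reciprocal swaps. If you add statistics, remember that many cells from one infection do not count as independent infections.

An assignment like this becomes doubtful when digests are the only evidence of what a stock contains. A supposed clone can hold both parents' copies of a segment while showing one band pattern, and it can carry mutations that no restriction site reports. In that position, you would sequence the tested passage and retest purified subclones.

Your reads, however, come from the very stocks you stained, and they show neither a second version nor extra changes. Those stocks were already purified, and the trait follows the segment in both directions and across separate crosses. Another round of cloning would add little. Describe the sequencing in your methods and write up the result.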